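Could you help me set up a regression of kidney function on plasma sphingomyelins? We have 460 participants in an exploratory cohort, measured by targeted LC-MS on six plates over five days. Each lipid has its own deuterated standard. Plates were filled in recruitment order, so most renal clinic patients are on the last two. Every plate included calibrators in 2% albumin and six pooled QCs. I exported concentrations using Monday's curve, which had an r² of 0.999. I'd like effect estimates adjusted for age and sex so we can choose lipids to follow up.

Recalculate the concentrations before fitting the regression. The ratio of analyte to internal standard can drift over days, even with an exact deuterated match, and sphingolipids are particularly prone to this. Monday's r² tells you nothing about Friday's slope. If the slope rose by 20%, your clinic patients would read about 20% high, creating an apparent link with kidney function.

1. Export area ratios and injection times for all samples, calibrators and QCs.
2. Fit each plate's series separately as R = a + bC, weighted 1/C, where R is area ratio and C is concentration. Keep curves with r² above 0.99 and at least six standards within 25% of nominal.
3. Convert every sample and QC with the accepted curve closest in injection time on the same instrument, using C = (R − a)/b. This is the essential repair. Merging the six curves would preserve any time trend.
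4. Plot slopes and QC concentrations against injection time. The direction of drift cannot be assumed, so let your own run show it.
5. Compare each lipid's QC coefficient of variation (CV) before and after recalculation. Require a CV within 25%, with no trend and no steps where curves change.
6. For lipids that pass, regress kidney function on log concentration, age and sex. Report confidence intervals and control the false discovery rate across lipids. Simply adding plate to the original model is a poor substitute, because plate overlaps with disease and would absorb real differences too.
7. For lipids that fail, remeasure clinic and other samples in interleaved replicates beside a fresh curve before shortlisting them.

Be cautious about individual contrasts as well. The relative difference between two single measurements has a standard deviation of about √2 × CV. For the follow-up, randomise participants across plates, retain a curve on each, and add a closing series.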